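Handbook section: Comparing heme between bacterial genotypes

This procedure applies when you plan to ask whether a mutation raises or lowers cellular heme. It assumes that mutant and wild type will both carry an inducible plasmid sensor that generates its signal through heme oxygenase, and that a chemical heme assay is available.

1. Include both genotypes with empty vector. The sensor can turn a mutant's excess into a deficit, perhaps by consuming heme with unequal effects on the strains.
2. Grow induced and uninduced sensor cultures alongside, about four replicates each, matching medium, heme supply and harvest time. Uninduced cells still make oxygenase, so they cannot replace step 1.
3. Assay heme chemically per biomass in every group. A deficit confirmed in sensor-carrying cells applies only to them.
4. Divide mutant by wild type within each condition, and assign the mutation's effect from the empty-vector ratio.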